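A blot can show no US28 receptor while the cells still signal strongly through it. Probably a little receptor nearly saturates the machinery downstream, so depleting it makes it look unimportant. Lowering expression stepwise exposes the relationship.

I also read that heavy interferon stimulation can hide a kinase's ability to keep defence proteins off parasite vacuoles, possibly by supplying more target than it can handle. The effect emerges near threshold. In both cases, abundance may be flattening a real difference.

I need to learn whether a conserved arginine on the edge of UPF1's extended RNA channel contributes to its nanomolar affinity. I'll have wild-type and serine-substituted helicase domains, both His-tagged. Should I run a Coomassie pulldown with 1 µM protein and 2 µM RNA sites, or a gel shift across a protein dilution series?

The pulldown supplies far more material than binding requires, so even a weakened interaction could fill the beads. Concentration acts like receptor level or interferon dose, though the mechanisms differ, and I could wrongly conclude that the arginine contributes nothing.

With one backbone contact gone and many left, the band may stay near wild type, however conserved the residue. Compensation and saturation are the probable reasons, but findings vary between labs, so I need my own measurement. I'll take the gel shift, keep RNA well below the dissociation constant, run protein from subnanomolar to micromolar, and compare fitted midpoints.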